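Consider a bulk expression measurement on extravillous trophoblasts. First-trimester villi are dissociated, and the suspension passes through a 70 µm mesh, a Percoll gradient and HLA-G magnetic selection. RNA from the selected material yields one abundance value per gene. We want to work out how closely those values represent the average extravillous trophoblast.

Ordinarily the entire eluate is lysed, which overlooks co-purifying, weakly HLA-G-positive syncytiotrophoblast fragments. Let these make up a fraction p of objects, each holding r cells' worth of RNA. Fragments contribute pr units and cells contribute 1 − p, giving a fragment share of pr/(pr + 1 − p). Taking r = 10, an assumption based on nuclear numbers, p = 0.03 gives nearly a quarter.

Rare fragments therefore matter. Measure p by microscopy, remove the large multinucleated objects by micropipette, and recount before lysing the small mononucleated cells.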